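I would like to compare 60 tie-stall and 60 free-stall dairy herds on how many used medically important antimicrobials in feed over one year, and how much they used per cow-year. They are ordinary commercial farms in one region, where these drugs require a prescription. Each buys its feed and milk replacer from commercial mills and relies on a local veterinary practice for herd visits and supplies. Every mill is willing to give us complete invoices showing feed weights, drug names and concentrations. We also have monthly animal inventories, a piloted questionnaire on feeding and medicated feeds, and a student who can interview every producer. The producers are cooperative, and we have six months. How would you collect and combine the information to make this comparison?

Mill invoices look like my natural starting point, since weight multiplied by concentration gives drug mass without relying on anyone's memory. But they measure total use in feed only where all the medication goes in at the mill. I need to see whether that describes these dairies.

Missing mills are not a worry, because all will cooperate, and medicated milk replacer comes through them too. Stock carried across the year's boundaries should be small beside twelve months of purchases. Changing herd size is covered by the monthly inventories.

The prescription requirement seems to close the system, yet it only determines who authorises a drug. These farms also get supplies from their veterinary practices. I know that calves are often treated with powders stirred into milk or sprinkled on feed, and a practice can sell those directly. The mill's invoice would then be complete and show plain feed, while the animals ate medicated feed. If hand mixing is commoner in tie-stall herds, which tend to be smaller, I could mistake a difference in supplier for a difference in use.

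Could the questionnaire fill that gap? It might identify some users, but producers may not call a hand-dosed bucket medicated feed, and I doubt they could recall a year's quantities. I cannot tell how large this route is, though it seems likely enough to distort both outcomes.

So I will collect the mill invoices and, with each producer's consent, the practice's itemised sales for the same year. The student will take both to the interview and establish which oral products went into feed or milk, as opposed to water or direct dosing. That is feasible for 120 farms in six months.

I will sum each medically important active ingredient across both sources, counting each purchase once, and divide by cow-years from the inventories. Then I will compare the proportion of herds with any use and the amounts per cow-year between housing types, with confidence intervals based on herds.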